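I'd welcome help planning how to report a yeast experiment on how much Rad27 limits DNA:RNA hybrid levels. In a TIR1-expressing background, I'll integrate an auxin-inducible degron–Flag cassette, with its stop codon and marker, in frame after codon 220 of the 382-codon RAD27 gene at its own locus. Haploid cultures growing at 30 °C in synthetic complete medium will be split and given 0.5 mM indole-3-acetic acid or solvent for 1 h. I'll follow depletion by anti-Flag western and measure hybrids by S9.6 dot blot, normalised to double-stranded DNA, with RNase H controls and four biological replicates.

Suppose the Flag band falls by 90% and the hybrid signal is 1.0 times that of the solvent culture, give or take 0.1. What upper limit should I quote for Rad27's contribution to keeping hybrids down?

A ratio of 1.0 ± 0.1 seems to invite a limit of 10 to 20%, but I first need to ask what each addition does besides its intended job. Indole-3-acetic acid can affect yeast growth signalling, and TIR1 can cause some degradation without auxin. The first would have to cancel a hybrid increase almost exactly, which seems unlikely. The second could shrink the contrast, but matters only if the tagged protein works.

That brings me to the cassette. Inserted with a stop codon after codon 220, it removes the last 162 residues of Rad27. The FEN1-family nuclease domain runs to roughly residue 340, so this deletes part of the catalytic core, the helix–two-turn–helix DNA-binding motif, and the PCNA-binding tail. The fragment is almost certainly inactive. Haploids lacking Rad27 are viable at 30 °C, so the strain would still grow, and the fragment could still give a Flag band that disappears with auxin.

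Both cultures would therefore lack Rad27 activity before treatment. The western would show removal of a dead fragment, and I'd expect a ratio of 1.0 whether Rad27's true contribution were negligible or large.

I wouldn't quote any upper limit from this experiment. I'd rebuild the strain with the degron after codon 382, confirm that it behaves like wild type without auxin for growth at 37 °C and MMS resistance, and repeat alongside untagged TIR1 and rad27Δ strains, with and without auxin. Any limit would then apply only to bulk hybrids after one hour of roughly 90% depletion.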